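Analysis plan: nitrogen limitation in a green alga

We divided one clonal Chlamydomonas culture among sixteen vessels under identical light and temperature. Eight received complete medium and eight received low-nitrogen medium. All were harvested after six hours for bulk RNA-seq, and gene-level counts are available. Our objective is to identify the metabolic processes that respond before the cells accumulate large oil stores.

Near-identical cultures can make signal-to-noise scores increase with abundance, so label-permuting gene-set enrichment analysis (GSEA) may flag sets falsely despite ample replication. We will first estimate dispersions in edgeR and plot scores from normalized counts in 1,000-gene bins of increasing abundance. If their spread keeps growing past a few tens of reads, we will use unweighted preranked GSEA on all expressed genes, with signed scores and gene-set permutation. Because this ignores gene correlation, camera will provide a cross-check. Level spread with dispersions mostly above 0.1 will justify retaining phenotype permutation.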